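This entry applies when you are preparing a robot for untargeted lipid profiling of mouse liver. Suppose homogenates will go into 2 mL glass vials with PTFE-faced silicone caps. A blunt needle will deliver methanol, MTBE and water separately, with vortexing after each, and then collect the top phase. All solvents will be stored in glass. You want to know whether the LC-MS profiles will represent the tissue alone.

A quick sign-off would credit the liver with intense peaks that come from the caps. Repeatedly pierced silicone-backed septa contaminate these extracts with polysiloxanes, despite the PTFE face and glass solvent bottles.

To confirm the source on your robot, run tissue-free blanks through the complete program with the present caps and with plain, unbacked PTFE discs. Look for a ladder of ions 74.019 Da apart. Expect discs to lower it more than 100-fold.

Replace the blunt needle when you fit discs, because it occasionally cuts out fragments that block the syringe or fall into the sample. A conical bottom-port needle still clogs sometimes. A conical side-port needle works consistently, though these needle comparisons are qualitative.

Pierced discs do not close again. Add labeled standards beforehand, park vials at 4°C, and check evaporation by weighing a pierced solvent vial across the longest delay.

Two high blanks direct you to the solvents, other vials and LC system. Two low blanks let you keep the caps. If the ladder falls sharply with discs, run the livers with discs and the side-port needle.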